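Anyone building a peptide search database would assume that more candidate sequences mean more identifications. Yet doubtful predictions include wrong sequences of the right mass, which can outscore the true peptide and take its spectrum. Each spectrum has only one winner. With a limited prize, the harm depends on who the rivals are, as well as how many.

Let's carry that to the bench.

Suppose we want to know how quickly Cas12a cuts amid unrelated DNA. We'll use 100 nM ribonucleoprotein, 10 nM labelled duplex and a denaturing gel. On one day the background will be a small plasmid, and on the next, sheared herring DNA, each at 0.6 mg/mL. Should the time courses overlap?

We've kept the size of the crowd and changed its membership, and stronger contenders take more of any fixed supply. The enzyme is our spectrum, the target our true peptide, and the background our wrong candidates, though this contest would involve binding instead of scoring. Trust plasmid alone and we may overrate the enzyme.

For Cas9, sheared genomic DNA is much more inhibitory than plasmid, gram for gram, probably through sequestration. Wild-type loses most of its product with little extra slowing, and PAM-relaxed variants give nothing detectable. For Cas12a, that's grounds for suspicion only. So titrate each background separately from zero to 0.6 mg/mL, sample from seconds to two hours, and compare plateau heights as well as rates.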